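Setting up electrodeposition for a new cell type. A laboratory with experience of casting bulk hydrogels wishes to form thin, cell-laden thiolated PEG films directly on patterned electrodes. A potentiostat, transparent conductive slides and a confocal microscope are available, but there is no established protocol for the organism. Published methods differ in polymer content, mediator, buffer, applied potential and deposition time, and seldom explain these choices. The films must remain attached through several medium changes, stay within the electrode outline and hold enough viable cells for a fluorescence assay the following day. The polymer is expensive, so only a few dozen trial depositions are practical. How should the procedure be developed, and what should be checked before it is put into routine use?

Choose the mediator concentration with cells present, then adjust thickness through deposition time. Cells probably reduce the oxidized mediator before it crosslinks thiols, so a recipe that works without them can pass charge yet form little gel, even with extra time. For E. coli, the threshold is roughly 2 mM ferrocenedimethanol, but other organisms may differ. Small wells of 20 to 50 µL conserve polymer.

1. Check that cells tolerate 30 minutes in the mediator and buffer, which costs no polymer.
2. Start near 5% w/v four-arm PEG-thiol with 5 mM ferrocenedimethanol in buffered saline at pH 7.4 to 8. Higher pH speeds both gelation and air oxidation, so prepare it fresh.
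3. Record a mediator voltammogram on clean slides and set the potential at least 200 mV beyond the oxidation peak. Confirm that a cell-free film forms.
4. Spend about six trials on duplicates at 2, 3.5 and 5 mM for 60 seconds with washed cells, starting near ten million per mL for mammalian cells or an OD600 of 1 for microbes. Judge by thickness and trapped cells, and stay comfortably above the minimum.
5. Use another eight with cells on duplicates at 30, 60, 120 and 240 seconds, recording charge and swollen thickness. Choose the shortest adequate time.
6. Reserve some for corrections. Add mediator if charge rises but little gel forms. Raise polymer content for weak films, shorten deposition for spreading edges, and use a mercaptosilane treatment for peeling.

Before routine use, run duplicates on three days, checking thickness, outline, attachment through medium changes and next-day viability against unencapsulated cells. Include a positive assay control and a cell-free fluorescence blank. Test in the actual medium, since reducing agents dissolve disulfide gels. If these are unavoidable, photopatterned thiol-norbornene PEG is the better choice.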